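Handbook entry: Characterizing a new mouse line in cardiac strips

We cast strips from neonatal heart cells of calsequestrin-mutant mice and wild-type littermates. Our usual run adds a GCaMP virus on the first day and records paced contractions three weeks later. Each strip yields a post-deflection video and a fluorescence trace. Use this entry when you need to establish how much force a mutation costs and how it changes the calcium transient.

Take the force deficit from strips that have never expressed the sensor. GCaMP buffers calcium throughout culture, so it can partly treat diseased cells while weakening healthy ones. Giving everyone the same dose may therefore hide much of a defect.

1. Split every cell preparation into untransduced, empty-vector and GCaMP groups, initially eight strips each per genotype. Match viral doses and repeat with independent isolations, because preparations differ.
2. Measure post deflection at one age, pacing rate and external calcium concentration, since each affects force. This readout needs no fluorescence.
3. Within each group, compute R = mean mutant force / mean wild-type force. Report untransduced 1 − R as the mutation's cost.
4. Compare empty-vector and untransduced strips, so that an effect of the virus is not blamed on its cargo.
5. Compute I = R(GCaMP) / R(empty vector). Fit log force with genotype, vector, their interaction and isolation, then exponentiate the interaction's confidence limits. An I above one means masking. Keep groups separate unless the interval rules out a distortion that matters.
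6. Plot absolute forces, because a ratio cannot distinguish stronger mutants from weaker controls.
7. Record GCaMP transients, remembering that these strips may be partly rescued. Check sensor-free cells briefly loaded with Fura-2, which also buffers but has no weeks in which to act. Include time to 80% decay, since amplitude and decay constant can miss a slow tail.
8. If mutants improve, try parvalbumin to see whether an unrelated buffer does likewise. Verify its location, as nuclear trapping may limit its effect. Assess stress through phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

Label older sensor-only results as conditional on expression. Support for this precaution comes from one human phospholamban background, so our mice may differ. Drop the extra groups once step 5 excludes a meaningful interaction.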